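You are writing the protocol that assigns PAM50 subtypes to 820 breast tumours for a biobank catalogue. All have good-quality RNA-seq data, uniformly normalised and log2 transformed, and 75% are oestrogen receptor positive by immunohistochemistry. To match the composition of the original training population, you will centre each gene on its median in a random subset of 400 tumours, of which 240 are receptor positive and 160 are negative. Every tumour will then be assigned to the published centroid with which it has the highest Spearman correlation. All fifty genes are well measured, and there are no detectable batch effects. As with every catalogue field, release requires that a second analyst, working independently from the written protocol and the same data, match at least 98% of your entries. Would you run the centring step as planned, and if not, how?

PAM50 calls depend on what each gene is centred against. A cohort that is 75% receptor positive would pull the medians towards luminal expression and push some luminal tumours into other classes, so rebalancing the reference is sensible. There are 615 positive and 205 negative tumours, enough for the proposed subset. With all fifty genes well measured and no detectable batch effects, I have no concern about the input.

The second analyst, however, will read an instruction to draw a random subset, and will draw a different one. On average, we would share only about 94 of our 240 positive tumours and 125 of our 160 negative ones. Both subsets would be valid, and their medians would be close, typically differing by something like a twentieth of a gene's standard deviation. Is that close enough?

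For a tumour that clearly resembles one centroid, it is. But each gene shifts by its own amount, which can reorder the centred values within a tumour, so Spearman correlation does not cancel the difference. Every tumour also gets a label, however narrowly one centroid wins. Luminal A and luminal B lie along a continuum, and this cohort should contain many tumours near that boundary. The release rule permits only 16 disagreements among 820. If, for illustration, eighty tumours were close calls and a quarter switched, we would fail without either of us making a mistake. I cannot predict the true number, but I have no grounds for trusting it to stay below seventeen, and removing this variation costs almost nothing.

I would keep the 240 to 160 composition, draw the subset once before looking at any calls, and write those 400 sample identifiers into the protocol. A list is safer than a seed, whose output can depend on software and row order. The second analyst can then recompute the medians and assignments independently. Borderline tumours will remain biologically ambiguous, but I would expect our entries to match essentially exactly.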